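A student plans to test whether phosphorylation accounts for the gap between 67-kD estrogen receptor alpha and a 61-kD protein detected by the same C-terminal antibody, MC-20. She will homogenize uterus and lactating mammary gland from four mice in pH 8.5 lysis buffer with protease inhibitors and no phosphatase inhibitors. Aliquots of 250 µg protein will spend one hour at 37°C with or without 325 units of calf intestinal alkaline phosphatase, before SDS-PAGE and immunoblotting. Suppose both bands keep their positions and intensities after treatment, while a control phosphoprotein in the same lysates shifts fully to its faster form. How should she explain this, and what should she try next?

Let's draw what phosphorylation would predict. If the 67-kD band were a phosphorylated version of the 61-kD protein, phosphatase should drain the upper band into the lower one. Neither changes, while the control shifts fully, so we know the enzyme works in these lysates. Now we can ask whether anything else in the tube could hide a collapse.

First, the buffer is at pH 8.5, which might change extraction or migration. That is mild alkalinity, far short of what strips phosphate from serine or threonine chemically, and SDS sample buffer and the gel largely erase the difference. Recovery could vary a little, but both aliquots come from the same extract and both bands are present, so this can't explain the persistent gap.

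Second, we omitted phosphatase inhibitors and warmed the lysates for an hour, so tissue phosphatases could have acted in the untreated tube too. But if they had removed phosphates responsible for the gap, the bands would already have merged. The control also still had phosphate to lose.

Third, the enzyme is itself a protein. At 325 units we may be adding tens of micrograms or more, running near our bands, where it could displace them or impair transfer. That would show up as a difference between treated and untreated lanes, and we see none.

She should therefore conclude that phosphorylation is very unlikely to account for the gap. Since MC-20 recognizes the C-terminus, the leading candidate is a receptor missing part of its N-terminus, through alternative splicing, downstream translation initiation or cleavage, although a cross-reacting protein remains possible. Next we would blot with an antibody against the extreme N-terminus and a second, independent ERα antibody, ideally including knockout tissue. If the band is truly ERα, immunoprecipitation with mass spectrometry and 5′ RACE can establish what is missing.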